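# Record from cells before calling a Cre-positive region spared

In a conditional knockout of the NMDA receptor subunit GluN1, Cre-positive hippocampal CA1 can show near-normal chromogenic mRNA staining while roughly half its pyramidal neurons lack detectable spontaneous NMDA currents. Hippocampus-dependent memory looks normal too. Staining and behavior therefore make the region look spared without establishing that its cells have working receptors.

One untested explanation is mosaic deletion, with expressing cells masking their negative neighbors in the stain. Alternatively, the stain may be right and small currents may escape detection, or loss may progress after the age of staining.

Recording individual cells is recommended, although it has not been compared with an independent single-cell measure of deletion. Voltage-clamp neurons at −77 mV in magnesium-free solution containing 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288. For cells with clear spontaneous events, add 20 µM NBQX to block AMPA receptors. Score a cell positive if slow events persist and 50 µM D-AP5 abolishes them, and negative if NBQX eliminates all events.

If your conclusion requires a Cre-positive region to be spared, record blind from each relevant layer in several mutants and floxed littermates, at the age used for staining and behavior. If controls are positive and many mutant cells are negative, do not call it spared; report the negative fraction with its confidence interval. If nearly all cells are positive, give an upper limit on that fraction, remembering that positive cells may still have reduced currents. If many controls are negative, use evoked currents instead.

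Negative cells alone do not prove deletion. To overrule the stain, also evoke synaptic currents in those cells and controls, with and without NBQX, before adding D-AP5. An AMPA response without the NMDA response seen in controls supports real loss, whereas a clear NMDA response means receptors were missed.

The mismatch is established in adult CA1 of one line with one probe, so assume neither the same fraction nor safety elsewhere. In superficial prefrontal cortex, staining and recording agree on heavy loss, but most deep neurons keep their currents.

Clear loss of staining shows that recombination occurred, though not that every layer lost function. Normal staining suffices where a validated reporter shows Cre was never active and germline recombination is excluded. Littermate comparisons suffice for asking whether mutants can perform a task. But where Cre has been active and staining looks nearly normal, record before calling the region spared.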